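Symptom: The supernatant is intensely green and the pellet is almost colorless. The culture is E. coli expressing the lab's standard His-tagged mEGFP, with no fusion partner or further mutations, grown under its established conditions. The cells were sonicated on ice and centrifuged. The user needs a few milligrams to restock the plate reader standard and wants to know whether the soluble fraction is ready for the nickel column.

This pattern appears when the cells have broken efficiently and the fluorescent protein has stayed in the liquid during the spin. Usually that is because it is dissolved. With an uncharacterized variant, however, sonication can also disperse bright aggregates into the supernatant and make a poorly soluble protein look good. Ranking such variants calls for extraction in a mild detergent such as B-PER, without sonication. Findings on that effect differ among labs, so anyone ranking variants should check it by lysing split cultures both ways.

Here the protein is ordinary mEGFP, which is known to be soluble and would itself be the control in that test. There is no reason to suspect hidden aggregates, and sonication is a suitable way to recover it. Take the green supernatant at face value and carry on.

Filter the supernatant, load it onto the equilibrated nickel column, wash, and elute with imidazole. Pool the green fractions, exchange them into storage buffer, and confirm purity by SDS-PAGE as usual. The preparation does not need repeating with detergent.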